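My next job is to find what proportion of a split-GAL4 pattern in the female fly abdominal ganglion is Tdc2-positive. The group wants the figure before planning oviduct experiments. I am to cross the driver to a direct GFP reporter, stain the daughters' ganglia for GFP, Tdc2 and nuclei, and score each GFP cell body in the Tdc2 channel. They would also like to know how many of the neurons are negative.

Before dividing, I should be clear about where my two numbers come from. I would hesitate if the top number came from a flip-out intersection and the bottom one from other flies carrying a direct reporter. In this ganglion, transmitter intersections counted that way can sum to well above their parent, so I could not assume that they were parts of it.

Here I will find a GFP cell first and then ask whether that very cell contains Tdc2. Everything in my numerator is therefore already in my denominator. I am measuring composition within the parent genotype, and ordinary arithmetic applies.

I will take stacks through the whole abdominal ganglion with fixed settings, using the nuclear channel to separate touching cell bodies. For each female, the percentage is 100 times the double-positive count divided by the GFP count. Subtracting the double-positive count from the GFP count gives the number without detectable Tdc2.

I will set up the cross as proposed and send the group both figures, with their spread and the number of females.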